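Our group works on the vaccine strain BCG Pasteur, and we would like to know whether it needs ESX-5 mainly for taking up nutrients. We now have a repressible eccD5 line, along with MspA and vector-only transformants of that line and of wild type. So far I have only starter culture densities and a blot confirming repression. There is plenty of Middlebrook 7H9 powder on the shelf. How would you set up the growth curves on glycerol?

I would skip the powder and mix its equivalent without copper or zinc. Each can separately hold back an ESX-5 conditional strain expressing MspA, so a broth lacking only copper can still hide rescue. The usual iron may stay. Compare your transformants, repressed and unrepressed, in that broth.

This behaviour is known in M. tuberculosis and only plausible in BCG. Check by restoring 4 µM copper or 3.5 µM zinc and watching whether the unrepressed porin line trails its vector partner. Wild type with MspA can grow perfectly well either way.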